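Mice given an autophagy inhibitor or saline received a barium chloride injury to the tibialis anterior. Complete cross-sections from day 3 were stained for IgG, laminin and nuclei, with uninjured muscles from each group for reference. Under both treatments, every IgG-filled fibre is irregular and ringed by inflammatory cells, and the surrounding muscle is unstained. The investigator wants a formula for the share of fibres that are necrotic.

Most people would first divide stained fibres by total fibres, T. To justify that, note that IgG enters any permeable fibre, so the positive count is P = N + L, where N is necrotic and L is leaky but possibly viable.

L matters when normal-looking fibres stain beyond the infiltrate, as limited evidence suggests they can with reduced autophagy. Here every positive fibre is irregular and surrounded by infiltrate, so L is effectively zero and N = P.

Therefore, percentage necrotic = 100 × P / T. Set thresholds from each group's uninjured muscles and count each mouse as usual.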